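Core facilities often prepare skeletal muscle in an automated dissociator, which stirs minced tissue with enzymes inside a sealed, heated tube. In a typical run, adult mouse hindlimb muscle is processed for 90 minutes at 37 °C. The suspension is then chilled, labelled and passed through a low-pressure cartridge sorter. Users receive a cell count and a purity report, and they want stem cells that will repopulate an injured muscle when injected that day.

The telling detail is the uninterrupted heated run. Cells freed early remain in warm enzymes until it ends, and digestion activates their p38 and JNK within 40 minutes. These kinases promote premature activation and death, which later chilling and gentle sorting cannot undo. Block both from the outset, and divide a shorter run in two.

1. On the day, prepare buffers from DMSO stocks. Full strength means 10 µM SB202190 for p38 together with 2.5 µM SP600125 for JNK.
2. Dissect into HBSS containing 0.2% BSA, antibiotics and the pair at one-tenth strength.
3. Mince in 2 mg/mL collagenase A, 3 mg/mL dispase II, 10 µg/mL DNase I, 0.4 mM CaCl₂ and 5 mM MgCl₂, with full-strength inhibitors.
4. Run for 20 minutes at 37 °C, with gentle agitation every 10 minutes.
5. Stop, allow the pieces to sink, and pipette the upper phase into ice-cold HBSS/BSA with full-strength inhibitors. Refill with fresh digestion solution and run for 20 minutes more.
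6. Combine the fractions, strain at 40 µm and centrifuge at 300 × g for 10 minutes.
7. Lyse erythrocytes for 10 minutes at full inhibitor strength, then wash at one-tenth.
8. Label on ice for 45 minutes. Select live cells negative for lineage markers and SCA1 and positive for CD34 and α7-integrin. Maintain full strength during labelling, in the cartridge and at collection.

Validate the programme against a DMSO-only tube. Expect less phospho-HSP27 and phospho-c-JUN after digestion, better viability and yield, more Pax7 and Calcr RNA, less Myod1 and Cdkn1a, and roughly double the number of cells divided by 48 hours. Fos induction and an early fall in PAX7 protein will still occur. If release is poor, find the shortest adequate run with a time course.

Evidence for better engraftment is limited, so confirm it in your own recipients. Users studying true quiescence should fix the muscle first, and those studying the stress response should omit the drugs.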